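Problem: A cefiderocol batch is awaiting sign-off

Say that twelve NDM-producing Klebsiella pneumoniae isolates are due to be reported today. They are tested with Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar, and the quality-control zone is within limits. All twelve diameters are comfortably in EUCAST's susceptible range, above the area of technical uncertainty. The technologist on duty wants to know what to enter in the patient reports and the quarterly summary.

Reporting straight from the disc is the usual practice, and it falls short in NDM- or VIM-producing Enterobacterales when zones are resistant or uncertain. With these materials, most such isolates test susceptible by commercial microdilution, so those readings need an iron-depleted broth MIC before release.

This batch contains no such readings. Every zone is clearly susceptible, and zones of that kind agree with microdilution, so further testing is unnecessary. Report all twelve isolates as susceptible to cefiderocol, and count them as susceptible in the quarterly summary, giving disc diffusion as the method.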